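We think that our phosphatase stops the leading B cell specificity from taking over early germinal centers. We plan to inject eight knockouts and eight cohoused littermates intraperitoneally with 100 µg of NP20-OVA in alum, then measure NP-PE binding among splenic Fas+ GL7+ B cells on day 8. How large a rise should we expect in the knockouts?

Your comparison uses one condition that pushes the outcome hard in one direction. Under such pressure, normal and altered systems reach the same limit and look alike. Membrane biochemists meet this when extracting proteins with detergent: weakly and strongly attached proteins both resist in the cold and both dissolve when warm, so it takes an intermediate temperature to separate them.

Your extreme is twenty NP groups per OVA. High avidity lets NP binders crowd out OVA binders even in controls, so expect little or no rise, even if you are right about the phosphatase.

Lower the hapten density until the two specificities coexist. Make conjugates with about three and about nine NP per OVA, and confirm in wild-type mice that OVA binders lead with the first and NP binders with the second. Stain with both NP-PE and OVA tetramers, and divide the normally dominant frequency by the subdominant one for each mouse. Your hypothesis predicts a higher ratio in knockouts with both conjugates.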